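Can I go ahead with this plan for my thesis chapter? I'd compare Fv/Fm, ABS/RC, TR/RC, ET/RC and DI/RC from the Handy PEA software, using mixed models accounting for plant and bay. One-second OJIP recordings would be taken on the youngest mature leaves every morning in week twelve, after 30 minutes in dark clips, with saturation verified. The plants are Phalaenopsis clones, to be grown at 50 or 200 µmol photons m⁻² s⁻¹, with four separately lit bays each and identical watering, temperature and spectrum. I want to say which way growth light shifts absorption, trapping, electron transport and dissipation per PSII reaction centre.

Plants at 50 µmol might well show higher ABS/RC, which I would be tempted to read as a larger antenna. What else would produce that number? The software obtains TR/RC from the early fluorescence slope, roughly 50 to 300 microseconds, divided by the relative height of the J step. ABS/RC is that value divided by Fv/Fm, and ET/RC and DI/RC carry the same factor. Anything that alters the early curve therefore moves all four together, and their agreement would offer no independent support.

That calculation assumes PSII units do not share excitation. When they do, energy reaching a closed centre passes to open neighbours, the rise becomes sigmoidal, and the early slope understates trapping. Growth light can change antenna organisation and membrane stacking, so connectivity may differ between these treatments. A less connected group would appear to have larger fluxes even with identical true values.

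Now suppose the shaded plants show lower fluxes, or no difference. Greater connectivity could be hiding a larger antenna, or even reversing its apparent effect. I cannot tell how large that bias will be here, but it threatens the direction of change, which is the chapter's whole claim.

Other explanations worry me less. Verified saturation protects Fm, and thirty minutes of darkness relaxes fast quenching. Phalaenopsis uses CAM, but consistent morning sampling limits variation from its daily cycle. Four separately lit bays per treatment provide real replication. None of these separates connectivity from antenna size, although Fv/Fm does not depend on the slope calculation.

Fortunately, the raw recordings contain the needed information. Normalising the O to J rise and comparing its value near 100 microseconds with the exponential expected for unconnected units gives an estimate of the curvature constant, C. Multiplying the slope by one plus C then corrects all four fluxes.

I would keep the growth and measurement design, but export the raw transients and calculate connectivity-corrected fluxes alongside the defaults. Where the directions agree, report that shift. Where they differ, lead with the corrected estimate and state that the direction depends on the connectivity model.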